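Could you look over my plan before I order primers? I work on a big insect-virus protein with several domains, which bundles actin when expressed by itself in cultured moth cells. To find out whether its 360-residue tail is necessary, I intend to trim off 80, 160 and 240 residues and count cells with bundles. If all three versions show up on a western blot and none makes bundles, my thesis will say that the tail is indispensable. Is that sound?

Your plan can show that those truncations abolish bundling, but it cannot establish that the tail is necessary. All three leave some tail behind and might fail for the same reason.

Order primers to remove the full 360 residues as well. Partial function can reappear with a longer deletion, for reasons still unknown. That finding rests on one herpesvirus construct in mammalian cells, so treat it as a risk worth one more plasmid in your system.

Compare two independent tailless clones with wild type, empty vector and an inactive shorter version, and blot them all. Give bundling as a percentage of wild type, even if the protein is mislocalized. Should the tailless protein be missing, shift the boundary. Should it be present but inactive, try a second readout and a folding or partner-binding test.

Write that the tail is dispensable in this assay, with the percentage, if bundling reproducibly exceeds the control. Claim support for a requirement only if the remainder accumulates, appears folded and fails both readouts.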